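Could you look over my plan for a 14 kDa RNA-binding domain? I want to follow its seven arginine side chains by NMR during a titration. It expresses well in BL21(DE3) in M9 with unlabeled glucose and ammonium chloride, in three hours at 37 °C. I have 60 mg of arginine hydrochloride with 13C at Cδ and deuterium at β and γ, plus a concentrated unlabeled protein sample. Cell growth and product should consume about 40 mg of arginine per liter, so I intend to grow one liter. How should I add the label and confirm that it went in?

Arginine incorporation in ordinary E. coli is sigmoidal in dose. It stays low up to about 40 mg/L and exceeds 85% at around 80–120 mg/L. Your budget assumes that feedback inhibition will stop the cells from making their own arginine, but strong labeling takes about twice the budgeted amount, even with glucose and ammonium present. Diversion into polyamines is a plausible but unproven explanation.

Your vial holds 50 mg of free arginine. In one liter, that puts you on the steep part of the curve, so grow half a liter instead.

1. Prepare 500 mL of M9. Your supply gives 100 mg/L, a useful margin over the economical dose of 80 mg/L (about 0.45 mM).
2. Dissolve all 60 mg, since the hydrochloride requires 1.2 times the free mass. If a later batch comes as trifluoroacetate, convert it by cation exchange, eluting with dilute ammonia.
3. Add the label at an OD600 of about 0.6.
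4. Induce 30 minutes later, express for three hours at 37 °C, and purify.
5. Record 1H–13C HSQC spectra of both protein samples.
6. Average the labeled-to-reference height ratios of the natural-abundance methyl peaks to obtain s, which corrects for concentration and scan count.
7. Take the same ratio, R, for each Cδ–Hδ peak near 43.5 and 3.1 ppm, skipping reference peaks close to the noise. Deuteration will move your peaks by about −0.2 ppm in carbon.
8. Average 0.011 × R/s across residues, where 0.011 is the natural abundance of 13C. This labeled fraction is approximate, because deuteration narrows lines and can inflate heights.

The evidence for these doses is narrow and results in other labs are mixed, so do check this first sample. If you move to D2O, denser cultures, longer inductions or another strain, test small cultures at 40–160 mg/L, fit a sigmoid, and take the lowest plateau dose.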